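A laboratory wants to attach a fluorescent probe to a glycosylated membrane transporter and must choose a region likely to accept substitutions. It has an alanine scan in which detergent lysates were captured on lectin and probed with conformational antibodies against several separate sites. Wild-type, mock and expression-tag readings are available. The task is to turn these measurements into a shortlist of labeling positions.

An antibody signal depends on both the protein and its presentation. In the linear range, signal is approximately background plus a constant times the number of accessible, intact epitopes sampled.

Subtracting mock removes background, and dividing by wild type removes the constant. This gives percent binding as 100 × (mutant − mock)/(wild type − mock).

Scarce protein lowers that value, so set aside mutants expressing below about 40%. A local change should spare distant epitopes, so flag possible global misfolding when every conformational antibody falls below 50%.

However, division cancels only effects shared with wild type. If extraction or capture favors a mutant's intact molecules, or changes its epitope exposure, that effect remains. A fragile region could then top the shortlist. These mechanisms are unproven, and no general correction factor exists.

It follows that presentation must be varied experimentally. Apply the same panel and cutoffs to fixed, permeabilized cells by flow cytometry, including the ELISA passes, where hidden defects would lie. Shortlist positions in regions that reproducibly retain binding both ways, then check transport in the labeled constructs.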